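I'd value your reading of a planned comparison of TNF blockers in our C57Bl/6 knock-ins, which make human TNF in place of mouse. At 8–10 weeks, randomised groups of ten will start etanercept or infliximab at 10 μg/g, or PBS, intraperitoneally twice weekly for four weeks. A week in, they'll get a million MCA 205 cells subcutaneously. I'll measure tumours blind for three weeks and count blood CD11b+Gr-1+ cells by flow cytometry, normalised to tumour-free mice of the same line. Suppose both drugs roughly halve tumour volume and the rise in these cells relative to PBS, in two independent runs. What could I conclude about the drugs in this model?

The obvious reading is that blocking TNF slows MCA 205 growth and limits the accompanying myeloid expansion. What gives me pause is whether human TNF fully replaces mouse TNF. It signals well through mouse TNFR1 but poorly through TNFR2, so baseline tumour growth and myeloid counts could differ from wild type. Could that create your result, though? All three arms are the same knock-in, and your tumour-free reference is too, so any baseline shift is shared. It could affect how the effect size transfers to other mice, but it can't produce a difference between randomised drug and PBS groups. Agreement between a receptor fusion and an antibody also points to their common target.

So the reading holds. In this model, both drugs, started before implantation, reproducibly cut tumour volume and the rise in blood CD11b+Gr-1+ cells by about half, consistent with host TNF promoting both. They perform similarly at this dose, although the data wouldn't tell you whether the lower cell counts cause the smaller tumours or follow from them.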